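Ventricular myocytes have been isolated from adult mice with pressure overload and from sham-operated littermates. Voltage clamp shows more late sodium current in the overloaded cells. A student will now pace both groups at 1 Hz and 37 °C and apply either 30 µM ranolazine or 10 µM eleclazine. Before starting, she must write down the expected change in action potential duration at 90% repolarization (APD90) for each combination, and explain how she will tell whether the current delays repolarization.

Two drugs that both inhibit late sodium current can move mouse APD90 in opposite directions. At these concentrations, ranolazine prolongs it, whereas the more selective eleclazine shortens it. The student should predict those directions in both groups, including the shams.

It is tempting to reason that removing an inward current must shorten the action potential, especially since IKr, ranolazine's best-known off-target, barely contributes in mice. However, ruling out one off-target leaves all the others. Block of other potassium currents could explain the prolongation, although the mechanism is unidentified. It is also tempting to predict no change in healthy cells because their late current is small. Their shortening under eleclazine suggests that even this small current delays repolarization.

The test should therefore rest on eleclazine, with treated sham cells included. First, confirm that each drug blocks the current. Apply a one-second step from −120 to −20 mV every ten seconds, and subtract the trace obtained after replacing external sodium with N-methyl-D-glucamine. Integrate the difference between 350 and 800 ms and normalize it to capacitance.

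Next, record action potentials before and during the same drug concentrations, and follow other cells in vehicle for an equal time to exclude drift. Express each response as 100 × (drug APD90 − baseline APD90)/baseline APD90. Measure APD90 − APD25 as well, since this index of triangulation captures changes limited to late repolarization.

Finally, read the two sets of recordings together. If both drugs reduce the current but only ranolazine lengthens APD90, suspect its additional targets. That outcome does not make late current unimportant. Nor must the diseased cells show a larger percentage response simply because they have more current.

These expectations rest on limited evidence from young adult males and may not hold at other concentrations or rates. Pilot recordings should confirm the directions in pressure overload and supply the effect sizes.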